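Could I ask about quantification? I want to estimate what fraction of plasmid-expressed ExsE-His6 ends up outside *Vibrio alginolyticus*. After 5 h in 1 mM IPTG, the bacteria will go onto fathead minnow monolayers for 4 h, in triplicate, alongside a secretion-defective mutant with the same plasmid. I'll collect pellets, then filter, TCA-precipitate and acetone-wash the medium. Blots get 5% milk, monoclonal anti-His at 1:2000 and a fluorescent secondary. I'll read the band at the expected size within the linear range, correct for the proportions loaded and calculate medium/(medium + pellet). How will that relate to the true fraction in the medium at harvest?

The anti-His catches my eye first, since it can pick up histidine-rich native proteins, and your samples will contain bacterial, fish and medium components. Could that shift the ratio? A stray protein would have to run at the same position as ExsE, which is very small, and give a signal comparable to that of a tagged protein induced from a plasmid for five hours. With a monoclonal, and with only the expected band being measured, that is unlikely. The familiar cross-reacting proteins are mostly larger and won't enter your calculation. Your mutant helps too, because a blank at that position in its medium would argue against both background from the cells or medium and appreciable bacterial lysis.

So I'd expect your ratio to be a fair estimate of the true fraction in the medium at harvest, given linear signals and the loading correction. Ordinary filtering and precipitation losses would nudge it down, so that 80% recovery, for example, would make a true 30% read about 26%. I'd go ahead as planned and report the triplicate mean and spread beside the mutant's.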